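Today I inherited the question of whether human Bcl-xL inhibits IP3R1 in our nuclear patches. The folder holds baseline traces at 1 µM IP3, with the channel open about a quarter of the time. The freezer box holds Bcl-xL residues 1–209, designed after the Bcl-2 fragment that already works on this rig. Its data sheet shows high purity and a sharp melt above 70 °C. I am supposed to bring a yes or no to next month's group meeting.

I couldn't trust a no from this tube, because it lacks the membrane anchor. Bcl-2 manages without one, but Bcl-xL may well not, and that impressive melt only tells me it folds. I'll prepare residues 1–233 and get an intact mass, in case the bacteria shorten the tail. Before patching, I want to see it suppress Bax-mediated liposome leakage at tens of nanomolar. Then I'll run both versions against vehicle at 0.1, 0.3 and 1 µM. The anchor requirement rests on little data, so I should see it for myself.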